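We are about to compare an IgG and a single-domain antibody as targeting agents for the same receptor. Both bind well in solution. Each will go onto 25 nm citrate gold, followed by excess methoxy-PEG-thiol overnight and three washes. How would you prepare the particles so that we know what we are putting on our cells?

Anchor both proteins through sulfur, or you may be comparing two batches of PEG-only gold. Prolonged excess thiol and washing can reduce adsorbed antibody to undetectable amounts, probably by displacement. Loading it first onto an unsaturated surface is no safeguard.

Treat each protein with 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight at 4 °C in pH 8.6 HEPES-buffered saline. Use 2.5 linkers per IgG and 20 per single-domain antibody. Offer each bare particle about 10 or 50 molecules, respectively, for two hours at 4 °C, using fewer if the gold aggregates. Then backfill in the cold and wash. Anticipate retaining around half.

The evidence for losing adsorbed protein is limited and other groups' results are mixed, so include unmodified versions of both. Strip every batch with DTT and hot SDS, quantify by SDS-PAGE against unmodified and PEGylated standards, and divide protein moles by particle moles.

Finally, judge binding on cells against PEG-only particles, because soluble receptor can make a weak binder look better than it is.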